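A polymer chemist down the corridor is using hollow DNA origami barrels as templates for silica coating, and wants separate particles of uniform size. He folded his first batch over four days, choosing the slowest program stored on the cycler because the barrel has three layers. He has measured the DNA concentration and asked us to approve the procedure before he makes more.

The slowest program is not automatically the safest. Layered origami can fold within 1–4 hours, and further warmth appears mainly to clump it. He should record scattering at 350 nm while cooling from 67 °C in 1 °C steps of 30 minutes, noting where it rises sharply. Future batches should get 15 minutes at 67 °C, only those steps, each held until its plateau, and rapid cooling to 4 °C. Few designs have been examined this way, so he should confirm intact monomers by gel and imaging before coating.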